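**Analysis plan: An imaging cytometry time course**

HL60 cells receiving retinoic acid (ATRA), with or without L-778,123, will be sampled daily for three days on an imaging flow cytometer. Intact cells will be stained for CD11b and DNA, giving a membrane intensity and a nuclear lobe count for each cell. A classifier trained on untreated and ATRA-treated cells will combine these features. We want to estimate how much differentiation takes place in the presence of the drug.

Membrane fluorescence records only the CD11b that has reached the cell surface, and that journey depends on prenylated proteins. Continuous L-778,123 lowers this signal and also prevents lobulation while granulocytic genes are being induced. Both classifier inputs are thus compromised, and it could confidently label differentiating cells as immature. We will assign differentiation status from RNA in matched cultures, as follows.

1. Each run will contain untreated, drug-only, ATRA plus vehicle and ATRA plus drug flasks, with viability recorded for all.
2. An extra flask of each ATRA condition will have both agents washed away at 24 hours. This exposure is sufficient at 5 µM ATRA. If a lower dose leaves the washed vehicle culture undifferentiated, we will restore ATRA to both washed arms.
3. Day 3 aliquots will undergo RT-qPCR for ITGAM, ITGB2 and JAML, together with genes that ATRA normally lowers or leaves alone. We will check reference stability because differentiation reduces ribosomal gene expression and RNA per cell.
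4. We will compute ΔCt = Ct(target) − Ct(reference), then ΔΔCt = ΔCt(sample) − ΔCt(untreated). Fold change equals 2^(−ΔΔCt).
5. Washed and continuously treated cells will be imaged and tested for respiratory burst that same day. Removing the drug should allow surface CD11b and burst to develop while nuclei stay round. We will therefore report intensity and shape separately, since the combined classifier could misread washed cells too.

The program will be scored as proceeding when transcripts follow the ATRA control and stand well above both cultures lacking ATRA. It will be scored as blocked only when viable cells also lack induction. Intermediate results have no validated threshold and will be assessed against variation between independent runs. Slower growth will carry no weight, because the drug itself stops proliferation.

Both checks are needed, since RNA does not demonstrate function and recovery alone could reflect a reversible block. The trafficking explanation remains an inference, and the evidence is confined to this inhibitor in HL60.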